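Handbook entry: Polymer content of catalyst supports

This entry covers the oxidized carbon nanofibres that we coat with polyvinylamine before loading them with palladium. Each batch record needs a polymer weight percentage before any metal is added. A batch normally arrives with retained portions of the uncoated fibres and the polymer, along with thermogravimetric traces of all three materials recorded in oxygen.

Most people would first subtract the uncoated trace and call the remaining low-temperature loss polymer. On oxidized nanotubes, that can overstate a polyamine two- to threefold, apparently because the carbon burns with its coating. This is not established for fibres, so step 5 checks for it.

1. Wash and dry the batch thoroughly, because free polymer and nitrogen-containing solvents would register as bound coating.
2. Obtain replicate CHN analyses of the batch, the uncoated fibres and the polymer, because nitrogen content does not depend on when the carbon burns. Use the same polymer salt form, since counterions change its nitrogen percentage.
3. Confirm that the nitrogen increase is well above the scatter, or the result will be mostly noise.
4. Record polymer wt% = 100 × (N_batch − N_fibres)/(N_polymer − N_fibres), with each N in mass percent. This allows for background nitrogen and assumes that binding leaves the polymer's composition unchanged.
5. Compare with the traces. A loss far exceeding the calculated polymer plus the fibres' own loss suggests that the support is burning early.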